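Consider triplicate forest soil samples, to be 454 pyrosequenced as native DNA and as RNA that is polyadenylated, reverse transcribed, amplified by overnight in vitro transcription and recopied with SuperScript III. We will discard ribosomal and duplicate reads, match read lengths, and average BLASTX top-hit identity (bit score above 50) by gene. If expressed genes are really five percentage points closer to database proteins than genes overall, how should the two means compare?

Let's draw the two routes side by side. Both end in 454 sequencing, but the RNA also passes through two reverse transcriptions and an in vitro transcription, so we should ask whether those extra errors could shift its identity to the database.

As a rough estimate, each copying step makes one error per ten thousand bases or fewer, giving a few per ten thousand in total. With three bases per codon and about three quarters of substitutions changing the amino acid, we lose around 0.1 percentage point of identity. The overnight amplification is linear, so errors do not compound as they would over PCR cycles. To erase five points we would need a nucleotide error rate of roughly two to three percent, far beyond these enzymes. The direction also helps us, because random errors almost always move a read away from its match. They could slightly shrink the RNA advantage but could not manufacture it.

Next we consider whether the reads get equally good alignments. Homopolymer errors from 454 affect both libraries, and we have matched read lengths. Added poly(A) tails could shorten the useful part of some RNA reads, so we should match lengths after routine trimming. The bit score cutoff removes the most divergent sequences from both sets, probably slightly more from the DNA, which could compress the gap. With comparable coding lengths, though, there is no reason for it to erase or reverse the difference. Averaging by gene also keeps a few abundant transcripts from dominating.

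We should therefore expect the RNA-derived mean to exceed the DNA-derived mean by about five percentage points, perhaps a little less. If the DNA averaged 65% identity, for example, the RNA should come out near 70%.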